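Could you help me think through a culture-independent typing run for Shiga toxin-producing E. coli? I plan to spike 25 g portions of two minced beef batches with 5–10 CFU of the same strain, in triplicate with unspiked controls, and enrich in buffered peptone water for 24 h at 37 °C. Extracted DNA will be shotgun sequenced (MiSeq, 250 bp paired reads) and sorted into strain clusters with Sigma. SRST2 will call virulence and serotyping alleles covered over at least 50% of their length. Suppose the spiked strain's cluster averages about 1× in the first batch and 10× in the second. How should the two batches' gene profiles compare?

My first concern is how little of each gene gets sampled at 1×. Random reads cover about 63% of bases at that depth, which sounds safely above the 50% threshold. But a 1 kb gene receives only about four 250 bp reads, and they come in pairs, so coverage varies widely. I'd roughly expect a quarter to a third of such genes to miss the cutoff, while long genes such as eae should fare better. Those that pass will have gaps and single-read errors at the positions distinguishing alleles. At 10×, random gaps essentially vanish.

Could the handling itself change the gene content? Buffered peptone water also grows the beef's own flora, which can explain the depth difference, and resident E. coli may lead Sigma to misassign some shared reads. Enrichment could also allow plasmid or prophage loss, or amplify stx through phage induction, while extraction may under-recover plasmids. These could shift individual genes' depths, but wholesale loss in one overnight culture is unlikely, and both batches are processed alike. I'd expect sampling to dominate.

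So I expect different profiles despite the identical strain. The 10× batch should give a complete or nearly complete, reproducible profile. The 1× batch should give a patchy subset that varies between replicates, with uncertain alleles and possibly a missing stx or serotype call. I wouldn't read those absences as biological. I'd sequence that batch to about 10×, or confirm key genes by PCR, and downsample the 10× reads to 1× to check that this reproduces the dropout.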